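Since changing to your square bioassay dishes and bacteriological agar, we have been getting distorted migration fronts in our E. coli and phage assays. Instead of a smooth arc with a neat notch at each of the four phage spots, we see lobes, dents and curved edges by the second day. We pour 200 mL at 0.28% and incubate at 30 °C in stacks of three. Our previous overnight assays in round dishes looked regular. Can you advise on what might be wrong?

The curved edges at the phage spots may be normal for a larger, longer assay. Killing leaves attractant unconsumed, which can draw the sides of each notch inward until they meet in a dent with a thin clear trail behind it. Overnight assays in small dishes usually end before this shows.

For irregular distortion elsewhere, the most likely cause is uneven drying or depth of the soft agar, which matters much more in a large dish over two days than in a small one overnight. Migration speed is very sensitive to agar concentration, so small local differences become lobes and dents. In a dish about 24 cm square, 200 mL is only around 3.5 mm deep. Try 250 to 300 mL, mixed well and poured at about 50 °C on a levelled surface. Let it set undisturbed for one to two hours, then incubate lid up on a level shelf in a humidified box, away from the fan.

Stacking is the next suspect. It creates temperature gradients and condensation, and drips can spread both cells and phage across the surface. Incubate the dishes singly, bring them to 30 °C before inoculating, and let the spots absorb fully. Carry them on a rigid board, since flexing can damage such a weak gel.

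The agar change could also contribute, because gel strength differs between products at the same percentage. Compare your old and new agar in round dishes at 0.25, 0.28 and 0.31%, and choose the concentration that matches your previous front speed.

The quickest way to separate these is to run phage-free square dishes, one alone and humidified and three stacked as usual. Mark their orientation and weigh them before and after incubation. Distortion with greater weight loss suggests drying, distortion that follows stack position suggests temperature, and a consistently different side suggests a slope. Isolated lobes may be faster-swimming mutants, which you can reduce by passaging from the leading edge until speed stabilises.

If the phage-free fronts stay smooth, the effect is probably biological. Smooth, symmetrical narrowing at each notch fits the normal curving above and needs no change of materials. Resistant mutants can also grow out from the notches by day two. Test cells from a lobe for phage sensitivity, and use an earlier endpoint if they are resistant or you need straight-sided notches. If the controls remain distorted, please send us photographs, dish dimensions and the lot numbers of both products.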